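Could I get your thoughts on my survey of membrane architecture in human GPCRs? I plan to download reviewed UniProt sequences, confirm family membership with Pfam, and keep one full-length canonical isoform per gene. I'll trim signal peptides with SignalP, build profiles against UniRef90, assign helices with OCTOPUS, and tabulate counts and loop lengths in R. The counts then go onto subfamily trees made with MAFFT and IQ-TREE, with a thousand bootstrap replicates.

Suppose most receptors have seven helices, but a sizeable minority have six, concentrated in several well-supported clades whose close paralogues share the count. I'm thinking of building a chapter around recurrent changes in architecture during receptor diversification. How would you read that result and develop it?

Consider what losing a helix would require physically. Crossing the membrane takes roughly twenty residues, so a true deletion should leave a gap at least that long in the alignment. Losing one internal helix would also invert everything downstream, while losing the first or last would move a terminus to the opposite side. That is a drastic change for a receptor whose binding pocket and activation machinery depend on the whole bundle.

Missing a helix computationally is much easier. As a rough illustration, 97 percent detection per helix would leave about one receptor in five short of seven, which is already a sizeable minority. The seventh helix is particularly vulnerable because its conserved polar residues and proline can make it only marginally hydrophobic. OCTOPUS could also merge two helices joined by a short loop. Reports are mixed, though, on how well topology predictors actually perform within this family.

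Clustering on the tree offers little reassurance. Close paralogues share their hydrophobicity patterns and draw on nearly the same UniRef90 sequences for their profiles, so they should share prediction errors too. Bootstrap support concerns their relationships and says nothing about the helix calls.

Fragments and odd splice forms are less plausible explanations, given your reviewed, full-length canonical sequences. SignalP could occasionally remove a real first helix, however. Your loop table should help distinguish these cases, since an overlooked helix will lengthen a loop or tail by roughly twenty to thirty residues or more.

I would read the result, with high confidence, as probable clade-specific prediction error, and hold off on the chapter. Make one check first: map the untrimmed sequences of the six-helix receptors and their seven-helix relatives onto experimental structures or confident AlphaFold models, and locate the supposedly missing segment. If it is present and packed across the membrane, correct the count to seven. Only receptors that truly lack that span would support an argument about architectural change.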